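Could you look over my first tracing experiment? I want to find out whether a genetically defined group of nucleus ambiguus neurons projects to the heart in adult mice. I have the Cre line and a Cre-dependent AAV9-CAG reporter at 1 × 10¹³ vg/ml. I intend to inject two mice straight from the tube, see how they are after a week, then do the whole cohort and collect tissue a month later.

A one-week check could wrongly declare that dose tolerated. Sudden toxicity has been described two to three weeks after AAV enters the ventrolateral medulla, ahead of your endpoint. Start with a tenfold dilution in sterile PBS, giving 1 × 10¹² vg/ml, and put 50 nl into each of three positions along the right nucleus. Such doses can still label cardiac axons in immunostained sections. The evidence is limited, so follow your pilot mice daily for the entire month, with humane endpoints defined, and confirm labeling before injecting the rest.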